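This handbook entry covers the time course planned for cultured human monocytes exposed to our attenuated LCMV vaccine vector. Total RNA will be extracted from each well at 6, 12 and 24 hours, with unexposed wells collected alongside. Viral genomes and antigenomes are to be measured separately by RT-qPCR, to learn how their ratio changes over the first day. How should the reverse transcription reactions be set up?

Separating genomes from antigenomes requires priming that selects a strand. Ordering custom primers can be needless when mapping vector-carrying cells by 5′ single-cell sequencing, where oligo-dT detects this untailed RNA. However, oligo-dT does not select a strand, so the usual virus-specific primers are right here.

1. Split each RNA sample in two, because each strand needs its own reaction.
2. Add one strand-specific primer to each, so that it copies the intended target.
3. Include unexposed and no-primer controls to reveal contamination and primer-independent copying.
4. Quantify each strand against its own standard curve, since efficiencies can differ, and report the ratio.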